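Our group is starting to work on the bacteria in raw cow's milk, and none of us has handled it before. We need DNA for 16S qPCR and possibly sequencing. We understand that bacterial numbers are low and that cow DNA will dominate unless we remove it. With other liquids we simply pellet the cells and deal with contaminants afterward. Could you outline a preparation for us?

Milk needs EDTA before pelleting. Once casein has clotted in the centrifuge, brief EDTA treatment is a poor rescue, and you should expect a signal three- to fourfold weaker.

1. Combine 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Spin (13,000 × g, 20 minutes, 4 °C), discard the fat, and resuspend in the last 1 mL. Spin again (16,000 × g, one minute), retaining the pellet in 100 µL.
3. Add 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL). After 30 minutes at 55 °C, collect the pellet (5,000 × g, five minutes).
4. Apply 10 U DNase I in 100 µL magnesium-containing buffer (37 °C, 20 minutes), then inactivate it (85 °C, 10 minutes).
5. Give lysozyme plus mutanolysin 30 minutes, and proteinase K another 30. Bead-beat and column-purify.
6. For sequencing, use about 20 initial and 10 barcoding cycles.

Total DNA should fall roughly tenfold, so assess success by qPCR against blanks. The EDTA advantage isn't widely confirmed, but you can test both orders on one divided sample.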